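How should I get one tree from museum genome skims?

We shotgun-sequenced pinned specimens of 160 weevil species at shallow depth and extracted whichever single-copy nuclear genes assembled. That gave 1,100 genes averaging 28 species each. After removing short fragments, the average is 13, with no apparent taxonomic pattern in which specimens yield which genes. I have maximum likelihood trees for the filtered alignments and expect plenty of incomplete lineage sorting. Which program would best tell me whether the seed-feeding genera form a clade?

Best answer: Your filter took you from about 83% to 92% of species missing per gene, and that matters for the choice.

Many people would suggest hybrid weighted ASTRAL. It does outperform plain ASTRAL-III when random gaps amount to 20–60%, but the order can flip around 80%. Simply switching to ASTRAL-III is risky too. Above 90% it can perform poorly, even on a dataset it handled well before filtering.

Run Asteroid, usually the strongest of the three programs I would use, together with unweighted ASTER and ASTRAL-III. Feed them your trees as originally estimated, because adding supports can arbitrarily resolve polytomies among identical sequences. There is no need to collapse weak branches. Add the splits from Asteroid's tree to ASTRAL-III's search, then see whether the seed feeders group together in all three results. Report any disagreement.

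This assumes your gaps really are scattered. For genes recovered only within certain clades, support-weighted ASTRID is preferable. The cutoffs rest on limited evidence, so test a close call with simulated genes carrying your pattern of absences.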